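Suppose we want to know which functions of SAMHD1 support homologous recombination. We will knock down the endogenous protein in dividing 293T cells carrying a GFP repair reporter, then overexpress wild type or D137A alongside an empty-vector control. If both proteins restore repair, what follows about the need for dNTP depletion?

Repair responds to the dNTP pool inside the cell. Shared rescue therefore excludes depletion only if the mutant leaves that pool unchanged.

Purified D137A is reportedly defective, but overexpression in cycling, SAMHD1-knockdown 293T cells orders the pools this way:

wild type < D137A < empty vector ≈ D207N.

Both of your proteins could thus rescue through depletion. The inference requires the catalytic mutant D207N. Because labs disagree about D137A, check the ordering by measuring dATP in all four conditions at 48 hours. Then judge the need for hydrolysis by whether D207N restores repair.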